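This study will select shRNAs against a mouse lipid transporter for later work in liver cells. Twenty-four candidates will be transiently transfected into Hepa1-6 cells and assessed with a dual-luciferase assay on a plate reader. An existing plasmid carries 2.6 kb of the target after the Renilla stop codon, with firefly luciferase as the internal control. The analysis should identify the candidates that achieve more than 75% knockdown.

The conventional analysis would apply the cutoff to all candidates on the one plasmid, but that risks rejecting useful hairpins. In transient HEK293 assays, most shRNAs against HIV-1 Gag, Pol and Env lose apparent potency on 1.5–3 kb inserts behind GFP, by an average of about 15 percentage points relative to short fragments, even after normalisation. Whether this carries over to our gene, cells and luciferase readout remains open, so we will check first.

We will take three to five neighbouring candidates with intermediate scores, preferably distant from Renilla, and clone one 500 bp fragment spanning them immediately after its stop codon. Both reporters will be run together in three transfections with empty-vector and non-targeting controls. Knockdown will be one minus the Renilla-to-firefly ratio relative to that reporter's empty-vector ratio.

A gain exceeding replicate variation will trigger rescreening of every hairpin on its own 425–650 bp fragment. Otherwise we will retain the long plasmid and test weak or erratic candidates on the native mRNA before excluding them. Only finalists confirmed on the endogenous transcript will advance.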